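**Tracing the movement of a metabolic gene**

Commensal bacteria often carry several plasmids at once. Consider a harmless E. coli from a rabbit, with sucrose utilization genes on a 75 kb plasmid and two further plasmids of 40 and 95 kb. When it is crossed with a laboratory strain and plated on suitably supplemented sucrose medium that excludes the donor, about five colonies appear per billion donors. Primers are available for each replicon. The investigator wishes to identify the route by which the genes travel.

Extensive typing of this one cross can make a single route appear exclusive. Very scarce transconjugants often contain rearranged plasmids, and the kinds recovered may vary with the recipient, even between recA mutants of E. coli. Breadth of recipients therefore matters more than depth of sampling.

1. Cross each of four independent donor cultures with three counterselectable, sucrose-negative strains of different lineages.
2. Score 20–30 colonies per strain, taken from all crosses, for the genes and each replicon. Tabulate by strain, and extend the panel if the tables differ.
3. Compare restriction profiles with the donor's. Modest enlargement with gain of the genes suggests transposition, while physically joined replicons indicate fusion.
4. Move each product by transformation into a single plasmid-free background, then measure transfer to a standard recipient and the original one. A steep increase implies that rearrangement limited the initial cross.
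5. Establish helper dependence by testing the 75 kb plasmid with no helper, an intact helper and a transfer-defective helper, recording detection limits.

Support for the recipient effect is limited and inconsistent. Use the tables from step 2 to judge whether it applies to the donor at hand.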